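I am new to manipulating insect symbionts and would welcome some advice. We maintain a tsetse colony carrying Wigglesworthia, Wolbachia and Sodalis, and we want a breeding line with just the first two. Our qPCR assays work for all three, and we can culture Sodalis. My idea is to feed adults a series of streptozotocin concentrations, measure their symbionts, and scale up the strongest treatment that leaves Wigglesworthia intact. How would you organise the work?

Your selection rule is likely to pick a dose that sterilises the mothers. Between 2.5 and 20 µg per ml of blood, streptozotocin causes the ovaries to atrophy, and no larvae follow the first cycle. Wigglesworthia remains at its usual density, so those doses would pass your test. Direct toxicity to the fly is the likely explanation, although the mechanism is unsettled.

I would treat gently and continuously, and look for clearance in the next generation.

1. From the day adults emerge, offer blood containing 0.5 µg/ml roughly every two days. This can clear the offspring while preserving fecundity, and no injections are needed. Keep an untreated group alongside.
2. Introduce males when the females are three or four days old. Leave the drug in all meals during reproduction.
3. Record larvae per living female in both groups, cycle by cycle. Wait for at least the second deposition before trusting the dose, because a damaged female may deliver her first larva. If output stops, inspect the ovaries and quantify Wigglesworthia. Shrunken ovaries with normal symbiont density point towards toxicity.
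4. Hold each cycle's pupae in a separate container and discard none. If fertility fails, the earliest may be all you get.
5. Sample offspring from each container for single-copy Sodalis qPCR and microaerophilic culture, using untreated flies to show that both tests work. Express Wigglesworthia and Wolbachia as genome copies per host genome and compare them with controls of the same age.
6. Cross flies from cleared cohorts with one another and withdraw the antibiotic. Verify the following generation, then monitor at two-week intervals.

This regimen is established only for one Glossina morsitans morsitans colony on defibrinated horse blood. If your species or blood differs, first try a few doses close to 0.5 µg/ml. Take the lowest that combines clearance with continued breeding, and size your cages from its yield.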